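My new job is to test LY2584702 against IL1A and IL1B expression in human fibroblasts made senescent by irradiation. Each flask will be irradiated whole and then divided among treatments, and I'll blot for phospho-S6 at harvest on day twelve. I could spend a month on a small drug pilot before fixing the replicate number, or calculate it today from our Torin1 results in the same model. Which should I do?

Uneven radiation dose would be most people's concern, but the arms being compared will all come from the same flask.

The shortcut assumes that blocking one step in a pathway will do as much as blocking the step above it. An upstream enzyme has additional outputs, so two drugs can silence the same marker and still differ widely on the outcome of interest.

Here both drugs should flatten phospho-S6, which would make the Torin1 figure seem transferable. If it isn't, I'll have too few replicates and a negative result that looks deceptively well controlled.

There is a specific reason for doubt. In RAS-induced senescence, LY2584702 shuts down S6 phosphorylation yet reduces IL1A and IL1B only a little, whereas knockdown of either S6 kinase reduces cytokines and leaves that phosphorylation nearly intact. The cause hasn't been settled, and for irradiated cells I can only suspect the same behaviour.

I'll take the month. Each independent flask will supply vehicle, 2 µM LY2584702 and 25 nM Torin1 arms, refreshed every two days, plus combined S6K1/2 knockdown and its control. Measuring the transcripts directly should show whether the drug falls well short here too. Until then I'll budget for a 20% reduction, a cautious guess equal to 0.32 cycles. The main run will need about 9.5(s/δ)² + 3 pairs, where s is the standard deviation of the pilot's paired ΔCt differences and δ is the shift in cycles expected from LY2584702 itself.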